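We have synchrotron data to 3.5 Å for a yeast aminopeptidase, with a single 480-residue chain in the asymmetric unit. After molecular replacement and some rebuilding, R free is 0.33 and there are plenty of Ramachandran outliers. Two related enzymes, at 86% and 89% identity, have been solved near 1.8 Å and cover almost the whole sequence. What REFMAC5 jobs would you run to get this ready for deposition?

Begin by putting MAKE HYDROGEN NO in every job. Although riding hydrogens supply steric information without extra parameters, they tend to add around half a percentage point to R free in REFMAC5 at your resolution. Resist fixing a small X-ray weight as well, because automatic weighting usually does better.

Generate ProSMART restraints from each relative and from both together. For each set, run 40 cycles without jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Feed the output into a 20-cycle job with jelly-body restraints at sigma 0.01 and no external restraints. The first job borrows good geometry, and the second lets your data adjust it.

Pick the lowest value of R free + c × (best MolProbity percentile − the run's percentile), where c is the R free range divided by the percentile range, or zero if all percentiles match. An R free near 0.30–0.31 is a reasonable hope. Rebuild from difference maps before depositing. If clashes persist, compare runs with and without hydrogens, expecting a small R free penalty.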